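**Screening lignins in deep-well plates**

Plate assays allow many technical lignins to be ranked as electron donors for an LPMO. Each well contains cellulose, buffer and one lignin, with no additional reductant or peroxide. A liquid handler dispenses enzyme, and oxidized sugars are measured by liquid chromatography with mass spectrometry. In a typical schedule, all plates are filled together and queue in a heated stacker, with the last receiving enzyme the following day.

Program the handler to complete each plate in one pass. Lignin may be weighed into wells beforehand, provided it stays dry. Dispense buffer, cellulose and enzyme in quick succession, using the same interval for every well. Omit prewashing and retain both phases. When the queue stalls, waiting plates should remain dry.

Filling everything first confounds lignin quality with waiting time. A day of warm contact between lignin and cellulose can depress the later yield of oxidized sugars, although the wells lose none of their contents. The mechanism is unknown. Soluble phenolics appear to relay the electrons, but allowing time for them to accumulate is no assurance of better activity. Washed solids perform especially poorly, apparently because they replace these compounds slowly.

The effect is sparsely documented and varies among laboratories, so validate any unavoidable queue locally. Give replicate queued and newly assembled wells the same incubation with enzyme. Subtract blanks, then divide the queued oxidized product signal by the fresh signal. Permit the wait only when this quotient is about one or higher.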